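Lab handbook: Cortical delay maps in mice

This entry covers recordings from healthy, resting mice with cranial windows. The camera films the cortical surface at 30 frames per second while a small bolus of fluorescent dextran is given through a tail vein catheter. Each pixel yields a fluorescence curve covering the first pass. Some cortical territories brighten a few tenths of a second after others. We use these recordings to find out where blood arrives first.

Read these delays as differences in blood arrival, and use ordinary bolus timing. Delays can mislead in resting BOLD or hemoglobin recordings, where slower local vascular responses can make a simultaneous trigger appear to travel. Labs differ on how much that explains, so check it with synchronous stimulation if you collect such data. Here the signal comes from injected dextran, which brightens a pixel only after blood has carried it there.

1. Correct motion and subtract the pre-injection baseline, because movement and background light distort the rising edge.
2. Exclude saturated or weak pixels, because their onsets are unreliable.
3. Label arteries, veins and tissue separately, because they fill at different stages of the passage.
4. Find when each curve first reaches 10% of its first-pass peak, because onset is less affected by bolus spreading than peak time is.
5. Subtract the onset in a reference artery, because this removes the journey from the tail.
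6. Compare the ordering across animals to check reproducibility, and report relative arrival times.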